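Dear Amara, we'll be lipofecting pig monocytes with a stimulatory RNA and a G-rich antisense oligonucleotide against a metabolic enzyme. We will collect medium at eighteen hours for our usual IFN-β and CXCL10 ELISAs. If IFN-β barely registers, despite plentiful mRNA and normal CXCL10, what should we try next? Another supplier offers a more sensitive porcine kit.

Blaming the kit assumes that one successful product proves the whole production line sound. During a broad arrest of protein synthesis, however, exempt messages can keep working and disguise it.

Human monocytes transfected with G-rich, ODN2216-like DNA spare CXCL10 in this way while interferon translation stops. Pig cells and your oligonucleotide may differ, but if they don't, you would dismiss real injury as poor detection.

Since CXCL10 cannot establish that the cells are translating normally, test that next. Compare your oligonucleotide with a guanine-to-thymine version and untreated cells, measuring viability too. At six hours, give 1 µg/ml puromycin for ten minutes and immunoblot its incorporation against total protein. Then locate both mRNAs on 10–50% sucrose gradients. Shutdown with escape should weaken incorporation and unload IFNB1 while CXCL10 retains ribosomes. Try the other kit if translation proves normal.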